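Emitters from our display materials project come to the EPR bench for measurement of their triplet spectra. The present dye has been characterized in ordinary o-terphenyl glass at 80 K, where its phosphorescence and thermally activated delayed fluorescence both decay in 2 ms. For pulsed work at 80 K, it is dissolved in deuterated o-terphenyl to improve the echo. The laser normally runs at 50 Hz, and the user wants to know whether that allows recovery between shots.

A triplet's observed decay rate is the sum of the rates of all its exit routes, so the fastest routes control the lifetime. Deuterating a glass can remove something like 1 s⁻¹. That calls for a longer planning lifetime and a fresh measurement when the total is only a few per second, even if the dye has no hydrogen. This dye decays in 2 ms, so follow the routine setup.

1. Take the lifetime recorded at the working temperature. Thermal return to the excited singlet depends strongly on temperature, but both measurements here are at 80 K, so 2 ms applies.

2. Use that value without an isotope allowance. It corresponds to 500 s⁻¹, and subtracting about 1 s⁻¹ would shift it by only 0.2%, far too little to affect a laser setting.

3. Choose the fraction r of triplets that may remain at the next flash. We use 0.01, which keeps carryover small without wasting instrument time.

4. Find the highest permitted rate from f ≤ 1/[τ ln(1/r)], which follows from exponential decay. With τ = 0.002 s, the limit is a little under 110 Hz.

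5. Leave the laser at 50 Hz. The 20 ms gap spans ten lifetimes, so fewer than one triplet in ten thousand remains.

6. Place the microwave sequence shortly after the flash and optimize the echo. Early detection captures the spin polarization before it relaxes.

7. Make the usual brief comparison at 25 Hz, then collect the spectrum if the signal per shot agrees. This check also catches ordinary problems such as laser heating.

8. Note in the run record that the lifetime was obtained optically in protonated o-terphenyl and the spectrum in deuterated o-terphenyl, both at 80 K. Anyone who later works much colder will need those details, because thermal return may then shut down and leave a far slower decay.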